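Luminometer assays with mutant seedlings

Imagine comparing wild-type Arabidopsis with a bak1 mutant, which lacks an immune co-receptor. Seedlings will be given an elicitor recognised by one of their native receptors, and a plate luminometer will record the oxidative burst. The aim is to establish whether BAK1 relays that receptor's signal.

A smaller burst cannot distinguish fewer receptors from less effective ones. In Nicotiana benthamiana, silencing BAK1-like genes reduces the quantity of transiently overexpressed Arabidopsis SOBIR1 receptor as well as its responses. Whether native receptors in mutants behave likewise needs checking, since a similar loss would mimic a relay defect.

Immunoblot the native receptor from equal total protein in both genotypes, enriching it first if necessary. If it is depleted, try dominant-negative BAK1 in wild-type plants, measuring abundance again and phosphorylation per unit of receptor. If it is undiminished, read the smaller burst as support for a signalling role.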